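A cell population that loses one doubling daily has about an eighth of its expected share after three days. That is how pooled stem cell screens mislay strong differentiation factors: responding cells change within a day, then grow slowly or die, leaving few to score at a late harvest.

I've also been reading about natural killer cells in mixed blood cultures. Low oxygen reduces granule release at day three, yet by a week it matches controls, for reasons that aren't settled, although killing remains impaired. Both experiments keep evolving after the informative moment, until the evidence is gone.

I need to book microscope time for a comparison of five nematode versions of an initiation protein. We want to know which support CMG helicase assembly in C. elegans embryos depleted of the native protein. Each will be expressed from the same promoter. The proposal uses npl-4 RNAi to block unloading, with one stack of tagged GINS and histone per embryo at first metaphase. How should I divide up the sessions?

The booking depends on whether that single, delayed stack still holds the evidence. Assembly is my early response, and metaphase my late harvest. A foreign protein might build CMG but fail to get it started. Such complexes can go missing by mitosis, as happens on SLD-2 depletion. Instability is a possible explanation, and I shouldn't borrow a mechanism from the cell cultures. Either way, I'd underestimate how well assembly is conserved.

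An empty metaphase plate under npl-4 RNAi can reflect either assembly or activation, so I'll book time for movies without that treatment. Each must cover the female pronucleus from the end of meiosis II through decondensation. Every session gets untreated, cdc-45 RNAi and mcm-10 deletion controls, with the five versions spread across days. Where condensation is prolonged, absent GINS will count as failed assembly, provided licensing and nuclear GINS are normal. Persistent GINS, backed by CDC-45, will count as successful assembly with a suspected activation defect.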